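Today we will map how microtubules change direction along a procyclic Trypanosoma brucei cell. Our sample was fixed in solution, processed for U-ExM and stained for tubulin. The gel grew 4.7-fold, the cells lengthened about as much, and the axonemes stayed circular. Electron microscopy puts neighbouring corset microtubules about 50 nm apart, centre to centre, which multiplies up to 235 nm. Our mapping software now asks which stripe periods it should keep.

Notice that nobody has measured the expanded corset itself. Every reassuring check came from something else, and structures within one cell can expand differently, probably because their composition differs. Expect this array at about 300 nm, an apparent sixfold expansion. A tight window around 235 nm would miss it.

So we look widely first. We take about ten regions lying flat near the coverslip, average the slices through the corset alone, and compute their Fourier transforms. Looking across the microtubules, we search from 0.8 to 2 times the prediction, about 190–470 nm, and convert the dominant frequencies to periods by taking reciprocals. Transformed back alone, the right band gives us the stripes, while everything else gives an image largely without them.

Only then do we answer the software, using our measured mean and spread. Something like 240–380 nm is likely, but that guidance comes from limited evidence with one protocol, so our own regions decide. We also report our period divided by 50 nm next to the gel factor.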